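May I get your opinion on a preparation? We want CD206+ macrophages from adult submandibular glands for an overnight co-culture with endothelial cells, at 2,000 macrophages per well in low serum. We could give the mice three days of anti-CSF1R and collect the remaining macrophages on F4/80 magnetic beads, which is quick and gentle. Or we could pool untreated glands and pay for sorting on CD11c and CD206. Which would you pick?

The bead route lets survival define the identity of your cells. Withdrawing a growth signal briefly can favour one established population over another, but when both developed under that signal, the advantage may be partial and unreliable. A marker common to both won't reveal which survived.

Your beads would collect whatever the antibody left. CD11c+CD206− cells are markedly depleted, but start out so abundant that their remnant could still be a large contaminant. If CD206+ cells fall too, you would plate a sparse mixture and attribute its effects to a single subset. Even spared cells may have altered transcription.

I'd sort from untreated glands. Short blockade can deplete these subsets unequally, but you can't count on it to preserve CD206+ cells. They are relatively spared in some hands and markedly lost in others, and the reason hasn't been established. Do a trial sort of CD11c−CD206+ macrophages from age-matched mice, allow 3,000 cells per well to give a 1.5-fold margin, and divide by the yield per mouse. If you still want to explore the antibody route, first compare a few treated and isotype mice, with absolute counts of both subsets and sections stained for IBA1 and CD163. Until you have those, budget on keeping only 5–20% of either subset.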